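A hasty reader, seeing annexin A2 still clipped despite a plasmin inhibitor, would decide that plasmin does not cut it. In fact, endothelial cultures contain a second protease that yields a nearly identical fragment. Keeping the protein whole takes inhibitors of both.

Lamins invite a similar error. These proteins form a lining inside the nucleus, but many are also tethered to its membrane by a lipid. A mutant poor at forming the lining can therefore still appear in the right place. Both observations stay normal because another mechanism produces them.

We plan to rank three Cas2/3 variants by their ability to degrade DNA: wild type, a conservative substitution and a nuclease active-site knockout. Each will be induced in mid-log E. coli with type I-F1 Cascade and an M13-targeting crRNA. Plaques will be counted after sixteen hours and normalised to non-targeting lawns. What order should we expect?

One activity is impaired, but the count cannot tell which activity produced the result, so a surviving one can hide the impairment.

| Case | Impaired | Still working | Observation |
|---|---|---|---|
| Annexin | Plasmin | Second protease | Clipped band |
| Lamin | Assembly | Lipid tether | Nuclear rim signal |
| CRISPR | Cas2/3 | Cascade binding | Few plaques |

Expect a possible three-way tie. Cascade alone can suppress M13, so a tie would not show that either mutant remains active.

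Unlike the lipid tether, Cascade cannot be removed, since Cas2/3 needs it to find the target. Change the assay instead. Transform with multicopy target and non-target plasmids separately, in at least three independent experiments, and divide non-target by target colonies per microgram. Add a Cascade-only strain, which will show partial interference, and rank the variants by how far they exceed it.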